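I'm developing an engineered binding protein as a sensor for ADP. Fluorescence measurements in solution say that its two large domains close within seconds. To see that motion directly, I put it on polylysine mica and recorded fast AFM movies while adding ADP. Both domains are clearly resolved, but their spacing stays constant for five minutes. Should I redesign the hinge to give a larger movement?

Unchanging movies can arise when a sticky coating pins both domains or captures negatively charged ligand. Test that before redesigning anything. Soak bare mica for 30 minutes in 1 M KCl with 10 mM Tris-HCl, pH 8.0, rinse into your assay buffer, and apply the sensor. Allow it to slide around, provided you can still image it. Measure spacing from aligned averages of about ten molecules taken equally long after ADP addition. This advice extrapolates from one ion channel, so repeat on polylysine with everything else unchanged. Closure only under weak attachment would implicate the surface.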